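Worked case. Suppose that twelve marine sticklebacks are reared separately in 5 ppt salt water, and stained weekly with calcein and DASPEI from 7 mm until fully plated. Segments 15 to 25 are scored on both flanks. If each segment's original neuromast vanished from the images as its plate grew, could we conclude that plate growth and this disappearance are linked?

The evidence is a lost signal in a specimen labelled many times. Such a loss can belong to the specimen or to the labelling, and success at the outset doesn't distinguish them.

The original neuromast does normally pass out of view. However, repeated DASPEI is reported to stain stickleback neuromasts unreliably, for unknown reasons, so this series could exaggerate or misdate the disappearance. Laboratories differ on whether the problem occurs.

Track plates in one group using only calcein, which can be repeated weekly. At each stage, give separate fish calcein and, a day or two later, 0.025% DASPEI for 15 minutes, once in their lives. Disappearance in these fish cannot be blamed on earlier DASPEI. Check the serial method against such stage-matched siblings, over its whole schedule, before trusting any individual history.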